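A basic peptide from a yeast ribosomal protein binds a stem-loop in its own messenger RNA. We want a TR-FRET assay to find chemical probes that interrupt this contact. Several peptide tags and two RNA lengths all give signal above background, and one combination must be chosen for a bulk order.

1. Test labeled binding-site mutants of both partners in every combination. The 665/615 nm ratio should fall toward no-peptide background, showing that it reflects recognition.
2. Add excess unlabeled partners to mimic inhibitors. Wild types should compete, and mutants should not.
3. Buy a combination that passes both tests, even if it is dim, because nonspecific brightness conceals inhibitors.

Streptavidin detection and long RNA can fail this way with Tat-TAR, where FLAG detection with a short hairpin works. That may not transfer to yeast partners, so let the controls decide.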